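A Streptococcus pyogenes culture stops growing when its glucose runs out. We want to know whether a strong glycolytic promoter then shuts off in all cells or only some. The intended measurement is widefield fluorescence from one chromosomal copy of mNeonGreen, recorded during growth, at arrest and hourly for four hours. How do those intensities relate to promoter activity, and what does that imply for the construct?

A cell's fluorescence reflects protein made earlier and not yet removed. With synthesis s, growth rate μ and degradation rate k, dF/dt = s − (μ + k)F.

After arrest and complete shutdown, s and μ vanish, leaving F(t) = F(0)exp(−kt). Untagged mNeonGreen decays too slowly for four hours, so we need an ssrA degradation tag.

During steady growth, however, F(0) = s/(μ + k), so degradation costs brightness. This formula suggests that the familiar ASV tag is affordable. In S. pyogenes it actually leaves cells almost invisible, for reasons unknown. Observed visibility must therefore decide first.

Use the species' full tag ending in LDD. Although often regarded as undegradable, it remains visible with k near 0.25 per hour, so silent cells should lose about half their signal by three hours.

That rate rests on bulk, antibiotic-treated cultures of one strain. Confirm visibility against promoterless cells, then apply 100 µg/mL spectinomycin to susceptible cells during growth and at arrest. Calculate k = −ln(F(t)/F(0))/t after subtracting background, and compare blocked and untreated distributions before inferring continued synthesis.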